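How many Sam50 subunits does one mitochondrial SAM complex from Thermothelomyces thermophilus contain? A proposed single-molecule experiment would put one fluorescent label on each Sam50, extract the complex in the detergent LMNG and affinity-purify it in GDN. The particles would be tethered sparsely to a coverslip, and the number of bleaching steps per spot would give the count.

The particles come from detergent purification, during which T. thermophilus SAM forms artificial dimers. Let each complex carry n labels, and let a fraction f of spots contain pairs. With perfect detection, the mean step count is n(1 − f) + 2nf = n(1 + f). Any pairs surviving dilution therefore inflate the answer, however many spots you record.

To approach n, reduce f at its source. Arginine at 200 mM, from extraction through affinity elution, shifts this complex toward single copies. Purify that way, gauge leftover dimers by blue-native gel electrophoresis, and count from a predominantly single preparation.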